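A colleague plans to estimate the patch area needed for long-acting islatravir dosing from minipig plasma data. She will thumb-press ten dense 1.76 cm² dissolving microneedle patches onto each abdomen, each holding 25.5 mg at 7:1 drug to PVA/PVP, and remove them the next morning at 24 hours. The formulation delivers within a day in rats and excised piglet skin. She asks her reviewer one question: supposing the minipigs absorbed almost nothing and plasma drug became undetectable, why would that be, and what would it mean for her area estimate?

That is the outcome to expect from this schedule. Tips made mostly of this poorly soluble drug can need two days or more to dissolve in a living minipig. At 24 hours, most of the drug leaves with the patch and under 1% reaches the circulation. Required area scales inversely with the amount absorbed per square centimetre, so her estimate would be hugely inflated.

Her supporting models give no warning. Excised piglet skin takes up about a third of the load in a day, and smaller patches work in rats. Why the live minipig is slower has not been tested. Its thick skin, which lacks eccrine sweating, may provide too little water, or the tips may go in only partway.

She should revise the plan as follows.

1. Keep the patches on, covered, for 48 hours. This matters most. With that wear, most tips dissolve and plasma drug remains detectable for at least five days.
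2. Sample plasma for five days or longer, and obtain intravenous reference data.
3. Calculate each animal's absorbed amount as intravenous dose × patch AUC ÷ intravenous AUC, where AUC is the area under the plasma curve. She should expect roughly 5–60% of the 255 mg load.
4. Assay the used patches, expecting about 40% to remain. Load minus residue is only a ceiling on absorption, so it should stay out of the area calculation.
5. Divide each absorbed amount by 17.6 cm², then divide the target absorbed dose by that result.

Forty-eight hours is not a proven optimum, and a redesigned patch or human skin would need its own wear time. For the present job, she should book two days of wear and report the required area as a range for minipigs.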